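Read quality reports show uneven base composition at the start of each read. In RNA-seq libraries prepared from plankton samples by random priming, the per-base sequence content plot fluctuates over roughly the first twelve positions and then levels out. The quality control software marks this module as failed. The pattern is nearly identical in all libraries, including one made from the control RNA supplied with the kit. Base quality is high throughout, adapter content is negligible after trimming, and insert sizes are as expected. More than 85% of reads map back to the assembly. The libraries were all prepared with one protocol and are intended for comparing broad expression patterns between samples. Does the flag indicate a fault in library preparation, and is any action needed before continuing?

No, the flag does not indicate a fault, and you can continue without correcting anything. Random primers do not prime perfectly randomly, so reads start more often at certain motifs, which skews base composition over roughly the first twelve positions. The software expects even composition, as in randomly sheared genomic DNA, and routinely fails good RNA-seq libraries on this module.

Your own checks support this. The kit control shows the same pattern, so it comes from the method and not from the plankton samples, while the high base quality, expected insert sizes and mapping rate above 85% all point to sound libraries.

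There is no need to trim those first bases. They are mostly genuine transcript sequence, and removing them only hides the pattern without changing which fragments were captured. Because all the libraries share one protocol, the bias affects each transcript similarly across samples and largely cancels in your comparisons.

If you quantify with Salmon, adding --seqBias for all samples will model this effect at little cost, although it is unlikely to change broad patterns. Then go on to normalisation and the usual check that replicates cluster together.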